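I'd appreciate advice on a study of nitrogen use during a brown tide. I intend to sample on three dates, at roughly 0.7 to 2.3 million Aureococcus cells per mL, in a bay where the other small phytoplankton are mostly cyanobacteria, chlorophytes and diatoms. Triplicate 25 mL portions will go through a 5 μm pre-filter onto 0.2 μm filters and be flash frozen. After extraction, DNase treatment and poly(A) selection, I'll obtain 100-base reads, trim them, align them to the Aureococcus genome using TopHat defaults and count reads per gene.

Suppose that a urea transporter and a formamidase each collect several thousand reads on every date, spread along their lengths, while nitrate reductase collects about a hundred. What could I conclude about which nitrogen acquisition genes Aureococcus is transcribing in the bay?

If I imagine this study reaching a wrong conclusion despite good RNA and agreeing triplicates, I would look first at read assignment. Other small algae will reach the filter, and their transcripts could be credited to Aureococcus equally in every replicate.

How likely is that? Poly(A) selection removes most cyanobacterial RNA. Chlorophyte and diatom messages remain, but TopHat's defaults allow only two mismatches in 100 bases. These algae are distant enough from a pelagophyte that even conserved proteins are encoded with many synonymous differences. A short conserved stretch might attract stray reads, but these would pile up locally. To explain thousands of reads along each gene, I would need an abundant organism with about 98% nucleotide identity throughout both. That is implausible in this community, especially with roughly 18 to 58 million Aureococcus cells in each portion.

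I would also ask whether nitrate reductase looks low for technical reasons, such as strain differences or poly(A) selection favouring transcript ends. Those could shift counts, but are unlikely to explain a gap of several tens of times. Its length is unlikely to help either, since nitrate reductase is a long gene and should collect more reads per transcript. With only a hundred reads, I would still glance at its coverage before calling them all genuine.

I would conclude that Aureococcus is transcribing the urea transporter and formamidase on all three dates, at much higher levels than nitrate reductase, which is probably transcribed weakly. That fits a population equipped to use urea and small amides. I would normalise for gene length and Aureococcus-mapped reads when reporting it. The counts do not measure uptake or exclude nitrate use, and these genes can also respond to nitrogen scarcity, so identifying the main nitrogen source would take uptake measurements.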